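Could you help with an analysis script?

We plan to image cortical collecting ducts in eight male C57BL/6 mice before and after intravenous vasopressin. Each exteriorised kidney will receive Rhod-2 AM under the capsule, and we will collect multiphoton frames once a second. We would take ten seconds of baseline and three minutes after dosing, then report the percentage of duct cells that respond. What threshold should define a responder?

Reply:

Any threshold presumes that the dye has made the journey from where you put it to the cells you score. When an agent is stopped on the way, its target looks unaffected. Antibiotics can seem inactive against bacteria in implanted catheter tubing, for instance, probably because tissue plugs the ends and shelters them.

Your script would similarly count empty cells as nonresponders, and understate any effect of vasopressin. The subcapsular route fills proximal tubules but leaves collecting ducts almost without label. Sulfinpyrazone doesn't fix this, so the dye probably fails to get there.

Load by micropuncture into a distal tubule or nearby interstitium, piloting about 10 µM with a 30-minute wait, and accept only ducts whose cytoplasm is clearly brighter than in uninjected regions. Then drop the responder percentage, which stays unreliable, probably because loading is uneven. A simple threshold would also catch the spontaneous, roughly threefold peaks that occur in flowing ducts. Extend your baseline to three minutes, take F₀ between peaks, and compare changes in mean signal and peak frequency against vehicle, with each mouse as one replicate.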